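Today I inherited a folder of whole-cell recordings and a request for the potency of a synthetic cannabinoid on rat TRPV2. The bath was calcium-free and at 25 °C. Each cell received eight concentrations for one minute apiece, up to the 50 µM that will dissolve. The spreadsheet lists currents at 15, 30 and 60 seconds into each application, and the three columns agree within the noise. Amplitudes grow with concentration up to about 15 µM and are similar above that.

A rushed fit would give the wrong EC50 if the tabulated currents had been caught on their way up. I worry about that when a feeble agonist runs out of solubility on rat TRPV2, because even a sensitized channel may respond too slowly at 25 °C. In that case I would record again, priming once to about 60 °C without drug and then dosing at a steady 42 °C.

Here, though, the reading at 15 seconds matches the one at 60 seconds for every concentration. The response had finished developing long before each solution change, so I have no reason to heat anything.

I will take the 60-second column, remove each cell's pre-drug current and fit I = Imax/[1 + (EC50/c)^h], using c for concentration and h for the Hill slope. Negative and positive voltages get their own fits. The curve flattens well below the solubility limit, so its upper end is defined. After the routine look at the vehicle records, I will send back the EC50, its spread across cells and the recording temperature.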